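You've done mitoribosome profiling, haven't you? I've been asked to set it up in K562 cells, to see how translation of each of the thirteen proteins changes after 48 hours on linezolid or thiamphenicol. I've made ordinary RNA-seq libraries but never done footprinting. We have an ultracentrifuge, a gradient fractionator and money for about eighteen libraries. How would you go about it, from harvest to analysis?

I haven't done bench work myself, but I would run vehicle, linezolid and thiamphenicol in triplicate, giving nine footprint and nine matched RNA-seq libraries.

1. Choose doses that lower COX1 protein at 48 hours while preserving viability, and rehearse digestion and gradients before making libraries.
2. Rapidly pellet 20 to 50 million cells, rinse cold and snap-freeze. Omit chloramphenicol, which creates its own stalls.
3. Lyse in buffer containing about 20 mM magnesium and mild detergent, such as lauryl maltoside. Add a fixed proportion of mouse lysate to reveal global changes, and reserve some for RNA-seq.
4. Digest with titrated RNase I or micrococcal nuclease.
5. Separate on 10 to 50% sucrose, for about three hours at 40,000 rpm in an SW41. Locate 55S fractions by blotting for both mitoribosomal subunits, since absorbance mostly shows 80S ribosomes.
6. Gel-purify roughly 25 to 40 nucleotide fragments, repair their ends and make small-RNA libraries with UMIs. Aim for 30 million reads each.
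7. Remove rRNA and tRNA reads, align, and normalise to the spike-in and RNA abundance. Exclude the ATP8/ATP6 and ND4L/ND4 overlaps. Ribosome inhibitors may lower COX1 mRNA, raise it or leave it unchanged, so check each transcript in your RNA-seq before attributing footprint changes to translation.

Both drugs stall elongation, so more footprints can accompany less protein. Inspect codon-level pausing, especially with alanine in the penultimate nascent-chain position, and confirm output by metabolic labelling.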